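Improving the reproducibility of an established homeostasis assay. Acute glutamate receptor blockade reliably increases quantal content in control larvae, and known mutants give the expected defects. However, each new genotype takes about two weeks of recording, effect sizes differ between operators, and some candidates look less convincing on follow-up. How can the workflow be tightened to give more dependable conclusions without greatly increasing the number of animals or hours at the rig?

I'd switch to two stages: a small blinded first pass of about four larvae per condition with a preset cutoff, then fresh crosses and a second operator for survivors only. Size that confirmation for a smaller effect, since selected hits tend to overestimate it. If you record in 0.3 to 0.5 mM calcium, retest confirmed hits under voltage clamp at 1.5 mM before calling a gene required, since some blocks vanish at physiological calcium.

Have each operator interleave treated and untreated larvae, sharing same-day controls across two or three genotypes. Standardise stretch during incubation, a likely source of operator differences, along with calcium, temperature and timing. Use fixed exclusion criteria and one mini detection script. Swapping recordings for reanalysis quickly shows whether differences arise in the prep or the analysis.

Record two muscles per larva but count animals as replicates, and test the genotype by treatment interaction on log quantal content. Calling a nonsignificant increase a block readily produces hits that fade.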